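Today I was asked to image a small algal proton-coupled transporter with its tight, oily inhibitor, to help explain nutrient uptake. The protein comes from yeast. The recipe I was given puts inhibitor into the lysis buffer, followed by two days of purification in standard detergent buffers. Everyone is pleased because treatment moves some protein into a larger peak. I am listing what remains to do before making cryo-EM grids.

I should dose again once the protein is pure. However tightly this inhibitor holds in energized membranes, it could be missing after drug-free purification, yet still bind without a gradient. I'll try 100 µM, in molar excess, for two hours on ice. The larger peak proves neither binding nor oligomerization, as it might contain a yeast complex, so I'll search for host proteins by mass spectrometry. Reports from other labs disagree on how widely this applies, so I'll compare pocket density with and without the second dose.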